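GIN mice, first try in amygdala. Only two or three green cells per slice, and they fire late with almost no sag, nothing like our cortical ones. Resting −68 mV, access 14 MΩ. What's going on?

Most likely you are recording healthy cells of a different type. GIN is a Gad1 promoter transgene that happens to label a subset of somatostatin cells in cortex and hippocampus, and neither the density nor the specificity has to carry over to amygdala. Your resting potential and access are fine.

I'd check these in order:

1. Locate the cells on a low-power image against an atlas. Late firing with little sag is common in the lateral central amygdala, including among its somatostatin neurons, and in the neighboring amygdalostriatal area. Within the basolateral complex, it suggests neurogliaform cells, or intercalated cells if you are at the borders.

2. Stain sections from one perfused mouse for GFP and somatostatin, using cortex as your positive control. This tests identity and reveals cells too dim to see live. Somatic peptide staining can be weak, so confirm negatives with Sst in situ hybridization.

3. Add 0.2 to 0.3% biocytin and fill for 15 to 20 minutes. Spiny dendrites point toward central, striatal or intercalated cells, while short, smooth dendrites within a dense local axon suggest neurogliaform cells. Confirm that the filled cell is the green one, and skip any that also glow in the red channel, which suggests autofluorescence.

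4. Patch a green cortical cell in the same session, as the quickest way to clear your solutions and rig. Compare both from the same baseline voltage, using 1 to 2 s steps near threshold and steps to about −100 mV for sag. If the cortical cell has lost its sag too, make fresh internal and measure soon after break-in.

If you want amygdala somatostatin cells in general, I'd switch to Sst-IRES-Cre crossed to Ai14, or inject a Cre-dependent reporter virus into adults to avoid labeling from developmental expression. Even if your GIN cells prove somatostatin positive, two or three per slice is a narrow sample, so report them as GIN cells, separated by nucleus.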